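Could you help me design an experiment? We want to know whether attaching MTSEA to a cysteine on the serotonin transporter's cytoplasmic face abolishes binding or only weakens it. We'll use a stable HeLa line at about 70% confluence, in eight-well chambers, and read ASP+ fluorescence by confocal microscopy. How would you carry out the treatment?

Start from the fact that your reagent must get into a cell before it can do anything. Whenever entry is restricted, a fully susceptible target can give a feeble response. Botanists meet this with gently detached leaf hairs, which look poor in pectin after brief staining, probably because undamaged cells are slow to admit the dye.

Your obstacle is the plasma membrane. The inhibition you see is the fraction of transporters modified multiplied by the effect on each, so unreached transporters could turn "abolishes" into "weakens".

Don't rely on MTSEA being described as permeant. Even at 5 mM, it can leave much of the binding untouched in insufficiently permeabilised cells. Set up a grid of digitonin, from zero to more than 25 µg/mL, and MTSEA, from 1 µM to 5 mM. Treat for five minutes, wash, and image the membrane with 10 µM ASP+, subtracting what persists in 10 µM fluoxetine. Digitonin-only wells at every dose provide your reference and tell you whether binding survives. Work at the lowest dose that gives maximal inhibition, and entertain "weakens" only if inhibition levels off with both detergent and reagent.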